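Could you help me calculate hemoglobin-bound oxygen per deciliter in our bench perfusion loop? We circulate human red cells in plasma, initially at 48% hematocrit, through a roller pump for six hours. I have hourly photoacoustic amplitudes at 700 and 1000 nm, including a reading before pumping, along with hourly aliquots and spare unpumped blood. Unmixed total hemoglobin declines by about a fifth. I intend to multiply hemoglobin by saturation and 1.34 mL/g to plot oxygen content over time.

First establish whether any hemoglobin has left circulation. Pumps rupture cells, and in concentrated blood the near-infrared signal falls roughly in step with lysis even when all the hemoglobin remains. Your calculation would then omit oxygen bound to free hemoglobin.

1. Normalize amplitudes for fluence and gain. Solve P = εHb·a + εHbO2·b at both wavelengths, using tabulated extinction coefficients, and take T = a + b.
2. With the pre-pump value T0, estimate lysis as 1 − T/T0 and intact hematocrit as 48% × T/T0.
3. Correct these against known mixtures of your spare blood and its clarified lysate. The relationship has had little testing and tends to overstate heavier lysis.
4. Chemically assay total and supernatant hemoglobin. A steady total with rising free hemoglobin confirms rupture.
5. Verify saturation by co-oximetry on fresh loop samples. The ratio b/T largely survives lysis but can read 10–20 points low.
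6. Calculate bound oxygen as 1.34 × assayed total hemoglobin in g/dL × verified fractional saturation. Multiply by one minus the corrected lysed fraction to approximate the portion inside cells.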